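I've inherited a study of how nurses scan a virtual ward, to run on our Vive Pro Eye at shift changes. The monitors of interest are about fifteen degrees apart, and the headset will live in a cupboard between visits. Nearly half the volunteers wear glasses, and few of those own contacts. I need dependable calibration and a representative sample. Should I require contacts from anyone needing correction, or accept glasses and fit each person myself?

A ban would treat glasses as a purely optical problem. But they're also solid objects going into a snug device with soft edges. Trouble that comes from parts colliding is easily mistaken for a basic incompatibility, because it turns up in exactly the same people.

What would the frames hit? The rubber flaps at the bottom of the headset, which can get pinned against its lenses and mask the illuminators. The nurse might still see the ward perfectly. Some failures blamed on prescriptions probably arise that way, or from fog, so requiring contacts could cost me many volunteers whom I could have tracked.

I'll accept glasses. The headset comes out early to warm up, and I'll check for mist once it's on. At each fitting I'll fold the flaps down, guide it over the frames, and make sure they haven't flipped back. If calibration fails, I'll take it off, check both things and refit, keeping people's own contacts as the fallback. Glasses will still cost some accuracy and precision, with occasional errors of five degrees or more. My spacing should tolerate most of that, but I'll confirm it by piloting with glasses wearers.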